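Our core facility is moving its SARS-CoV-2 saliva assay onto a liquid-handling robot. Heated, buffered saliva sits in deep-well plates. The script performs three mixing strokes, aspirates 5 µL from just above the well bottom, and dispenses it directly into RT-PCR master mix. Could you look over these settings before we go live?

Those mixing strokes and the low tip position will pick up saliva particulates, which can raise Ct values and cause false negatives. Remove the strokes. After the buffer is mixed in, program a pause of at least five minutes with the plate still, then aspirate slowly from the upper liquid. Findings vary between laboratories, so compare both scripts on individual salivas spiked with inactivated virus before heating. Even settled samples can lose viral signal while RNase P amplifies normally, so follow up doubtful negatives with extraction or a swab.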